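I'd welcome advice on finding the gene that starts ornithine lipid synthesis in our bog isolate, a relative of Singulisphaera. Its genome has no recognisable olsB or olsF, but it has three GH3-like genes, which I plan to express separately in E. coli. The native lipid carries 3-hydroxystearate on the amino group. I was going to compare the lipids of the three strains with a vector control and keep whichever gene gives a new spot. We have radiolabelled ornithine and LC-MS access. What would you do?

I would not discard any of the three on cellular lipids alone. OlsH, the GH3-like enzyme of Singulisphaera acidiphila, can make nothing detectable in living E. coli while being clearly active in supplemented lysate. The negative in cells is thinly documented, and a shortage of free fatty acid is only one possible reason. Your homologues may differ, so run your planned comparison and add these reactions.

1. Make extracts of all three expression strains and the vector control, each at 1.5 mg/mL protein.
2. Give every extract one tube with palmitate and another with 3-hydroxystearate, making eight reactions. Do not omit palmitate. With OlsH, the hydroxy acid implied by the mature lipid gives a far weaker signal than non-hydroxylated acids do.
3. In each tube, dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100. Add 10 µL of 1 M Tris, pH 7.9, and sonicate for 20 minutes.
4. Make up to 200 µL with 100 µL of extract and final concentrations of 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine. Raising both ATP and MgCl₂ to 10 mM increases OlsH activity and is worth trying if your spots are faint.
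5. Leave the tubes for 30 minutes at 30 °C, perform a Bligh–Dyer extraction and run thin-layer plates. Look for labelled lipid that the matching control lacks.
6. Confirm hits by LC-MS of pooled unlabelled reactions or, if your isolate is tractable, by deleting the gene there. A bright palmitate spot does not identify the natural substrate.

If a gene gives an identified product in cells that the control lacks, carry on in cells. If it works only in lysate, continue there with the better acid. Reject a gene that fails with both acids only after checking soluble expression, trying other substrates and showing that a known active enzyme works in your hands.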